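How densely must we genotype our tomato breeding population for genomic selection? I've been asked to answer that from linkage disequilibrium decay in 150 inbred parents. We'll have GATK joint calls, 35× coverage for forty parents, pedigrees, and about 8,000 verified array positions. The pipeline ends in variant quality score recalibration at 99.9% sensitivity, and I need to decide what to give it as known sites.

The word "known" covers two claims: that a thing exists, and that my measurement of it is good. Outside validation supports only the first. If I calibrate an acceptance rule as though it supported both, the rule stretches to fit my faulty measurements, and unrelated faults fit inside it as well.

The recalibrator never sees the array's tidy genotypes. It sees our mapping quality and strand balance at those positions, and must keep 999 of every 1,000. Poorly called markers would lower the bar and probably let in many false SNPs. Since noisy genotypes correlate weakly with their neighbours, decay would look too fast, and I'd recommend a denser, costlier panel than we need.

I should therefore admit a marker to training and truth only if it passes hard filters in our raw joint calls. That means rejecting QD < 2, FS > 60, MQ < 40 or SOR > 3, then recalibrating the raw callset with the retained markers at a prior of 13.

The evidence behind this is limited, so I'll also run the full list and plain hard filtering, and compare the SNPs not shared by all three. My benchmark will be hard-filtered SNPs from the forty deep parents, with no missing calls, a minor allele count of at least two and at most 20% heterozygosity. The cleaned run's decay should come closest to it.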